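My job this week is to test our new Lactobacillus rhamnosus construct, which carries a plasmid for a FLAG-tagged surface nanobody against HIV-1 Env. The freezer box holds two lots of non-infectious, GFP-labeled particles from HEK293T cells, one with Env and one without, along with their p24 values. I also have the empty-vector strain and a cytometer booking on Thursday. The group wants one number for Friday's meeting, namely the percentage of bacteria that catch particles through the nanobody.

My first instinct is to block with BSA and subtract the Env-free reading, but that would probably shortchange the construct. Env-free particles are still covered in HEK293T glycoproteins and can stick to lactobacilli more than Env-bearing ones do. Bacterial lectins are the likely cause, and albumin leaves their sugar-binding sites open.

What I need most, then, is a competitor in the binding buffer. I will dissolve 485 mg of methyl-α-D-mannopyranoside in PBS with 2% BSA to a final 50 mL, giving 50 mM, and use it for controls as well as samples. I expect roughly fivefold less Env-free binding with little loss of capture.

I will first equalize the lots by p24. Two lots on two strains make four combinations, and running them with and without sugar makes eight tubes per dose. Each gets 3 × 10⁷ washed cells. I will try 2.5, 5, 10 and 20 µL of concentrated particles in the same final volume, keeping whichever dose lifts capture furthest above both backgrounds.

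The tubes will sit at 4°C for 4–5 hours, which is workable though not known to be best. Two 1 mL washes in cold binding buffer seem sensible, although that choice is untested. Then I will fix in 4% formaldehyde and record the percentage of GFP-positive bacteria.

The evidence for the sugar is slim and the mechanism is inferred, so my paired tubes matter. Env-free binding should become low and alike on both strains, while Env-bearing binding to the construct holds steady. If background lingers, I will titrate the sugar.

Friday's number will be display minus empty-vector percentage, both with Env-bearing particles in sugar, shown beside all four readings. I cannot drop the empty vector, because its signal can rise a little with sugar. I will also stain FLAG separately, since display on only about a third of cells would cap the result. Before starting, I must confirm that our nanobody does not recognize mannose, because in that case I would leave the sugar out.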